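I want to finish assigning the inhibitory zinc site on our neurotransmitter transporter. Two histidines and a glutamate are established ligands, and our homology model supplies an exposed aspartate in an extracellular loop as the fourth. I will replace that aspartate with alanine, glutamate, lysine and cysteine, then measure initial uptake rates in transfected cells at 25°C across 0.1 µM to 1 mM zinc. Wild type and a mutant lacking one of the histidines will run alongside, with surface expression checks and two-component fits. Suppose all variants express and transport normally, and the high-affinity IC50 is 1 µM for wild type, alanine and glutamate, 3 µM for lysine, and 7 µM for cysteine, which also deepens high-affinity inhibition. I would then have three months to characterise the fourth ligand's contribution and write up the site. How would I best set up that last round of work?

Alanine has no side chain that can coordinate zinc, so if this aspartate is a ligand, removing its carboxylate should weaken binding appreciably. Yet the IC50 stays at 1 µM. Glutamate could plausibly substitute for aspartate, but alanine cannot, and my three months depend on explaining that.

Could the assay be hiding a loss of affinity? Normal expression and transport argue against a damaged protein, and the two-component fits separate out low-affinity inhibition. Some added zinc will bind to cells and buffer components, so 1 µM may overstate the free concentration, but that should affect wild type and alanine alike. The assay also resolves shifts to 3 and 7 µM, which makes a large concealed effect unlikely.

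What, then, holds the fourth position on the zinc when alanine is present? Water could, as it often does beside three protein ligands, and it may do so in wild type too. A neighbouring residue might step in, but I would have to assume that it compensates almost perfectly. Only a homology model puts the aspartate there, and exposed loops are where such models are least reliable.

The other substitutions don't rescue the assignment. Lysine removes the same carboxylate as alanine, so its threefold shift reflects what it adds, probably positive charge or bulk near the site. Cysteine adds a thiol that could draw zinc into a different geometry or alter the loop, giving weaker but deeper inhibition. Both fit a residue that lies close by, though results differ between labs on whether such shifts arise where the native residue does not contact zinc. If I spent three months measuring these effects as the fourth ligand's contribution, I would be attributing properties of my mutants to the native site.

I am fairly confident that the aspartate side chain is not a required ligand, though much less sure that water is the fourth. I will drop the planned characterisation and run one short comparison of wild type and alanine with buffered free zinc, to put tight limits on any difference. Unless that reveals a shift, I will write up three established ligands, a probably nearby aspartate, and an unassigned fourth position.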